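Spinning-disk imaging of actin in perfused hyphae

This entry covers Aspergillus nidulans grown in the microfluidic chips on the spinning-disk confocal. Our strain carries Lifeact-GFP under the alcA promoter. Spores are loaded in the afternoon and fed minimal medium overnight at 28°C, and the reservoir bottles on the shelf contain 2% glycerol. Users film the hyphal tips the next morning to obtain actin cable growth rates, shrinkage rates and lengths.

Most alcA fusions are imaged on glycerol, but even that derepressed level supplies enough Lifeact to stabilize actin. Cables grow about sixfold too slowly and reach triple their normal length, whichever microscope records them.

1. Fill the reservoir with minimal medium containing 2% threonine and 0.01% glucose in place of glycerol. Inducer plus a trace of repressor gives lower expression and largely restores turnover.
2. Measure the glucose carefully. At 0.1% the signal nearly vanishes, while omitting it produces swollen tips and actin meshes.
3. Test nearby glucose concentrations in the chip, and keep the dimmest trackable condition. Perfusion replenishes glucose, so the optimum may differ from that in a dish.
4. Hold spore load, flow and growth time constant, and image in the same medium, to keep expression reproducible.
5. Capture frames every 100–200 ms for 30–60 s to resolve individual events. Expect cables of 2–5 µm changing length at roughly 0.4–0.6 µm/s.
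6. Check against a separate alcA-driven GFP-tropomyosin strain on 2% glycerol, because the recipe has limited support and some stabilization may remain.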